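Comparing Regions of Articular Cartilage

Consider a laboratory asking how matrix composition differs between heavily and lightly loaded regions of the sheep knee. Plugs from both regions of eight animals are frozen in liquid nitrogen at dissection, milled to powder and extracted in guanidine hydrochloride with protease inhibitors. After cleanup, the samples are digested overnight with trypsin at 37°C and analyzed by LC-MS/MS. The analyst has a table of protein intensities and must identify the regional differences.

Before interpreting a cartilage proteome, establish whether living cells had time to react to the preparation. They do when chondrocytes are released from fresh tissue with collagenase, and their stress response can be mistaken for joint biology. Work aimed at the native proteins of isolated cells therefore begins by fixing the tissue in 0.1% paraformaldehyde for 2 hours at 4°C.

In this example, the plugs were frozen at once and extracted in a strong denaturant. The overnight incubation involved only trypsin and extracted protein, with no living cell present to respond. The standard preparation is appropriate, and crosslinking could only make the matrix harder to extract.

The analysis proceeds in the ordinary way. Inspect run quality, remove sparsely measured proteins, and normalize the log2 intensities. For each protein, subtract the lightly loaded value from the heavily loaded value within each sheep, and test whether the mean difference departs from zero. Report fold changes with Benjamini-Hochberg adjusted P values. The findings describe the extractable fraction of the tissue, because much of the mature collagen remains insoluble.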